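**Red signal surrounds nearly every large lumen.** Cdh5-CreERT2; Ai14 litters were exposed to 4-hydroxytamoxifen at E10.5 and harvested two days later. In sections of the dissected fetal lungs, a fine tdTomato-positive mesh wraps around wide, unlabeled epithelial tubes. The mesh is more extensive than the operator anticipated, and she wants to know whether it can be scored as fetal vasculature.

Such images arise because the pulse permanently marks cells with an active Cdh5 driver. In the placenta, these include sinusoidal giant cells and the MCT1-positive first syncytiotrophoblast layer, though not the MCT4-positive second layer, so maternal blood spaces get red edges that inflate vessel measurements.

Dissected lung has neither trophoblast nor maternal blood spaces. The mesh is the normal endothelial plexus around developing airways, and you can score it in the standard way. Segment the red network, leave out loose blood cells, and express its area relative to lung tissue area.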